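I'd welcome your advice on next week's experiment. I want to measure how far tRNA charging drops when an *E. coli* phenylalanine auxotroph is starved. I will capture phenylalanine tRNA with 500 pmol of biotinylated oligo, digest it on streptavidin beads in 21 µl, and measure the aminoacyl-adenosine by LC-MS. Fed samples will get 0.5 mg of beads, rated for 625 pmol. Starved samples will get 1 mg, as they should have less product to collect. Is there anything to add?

Your result would exaggerate the effect of starvation. The smaller bead amount already covers the oligo, and doubling it in this volume takes away about 60% of the signal even when charging is unchanged. Plan on 0.5 mg for both groups.

To help the starved peaks, increase total RNA in every tube. Using 500 µg instead of 250 µg adds about three quarters to the signal, though larger inputs are of unproven benefit.

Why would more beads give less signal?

The cause has not been identified. Extra beads may interfere with cleavage, or they may retain the product once it is released. An internal standard added after bead removal would miss either loss.

Since the penalty is established with just one bead product, try both masses on replicate portions of one fed preparation. Sum the two isomer peaks, divide by the internal standard's area, and scale from your aliquot to the measured supernatant volume. Then use the better mass, with equal RNA input, for every fed and starved sample.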